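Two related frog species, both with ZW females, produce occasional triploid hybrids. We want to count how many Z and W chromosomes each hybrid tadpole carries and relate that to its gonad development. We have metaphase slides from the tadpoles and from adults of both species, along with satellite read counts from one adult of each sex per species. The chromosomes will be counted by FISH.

A hasty count could mistake an autosome for W. Reads sum all locations, so the normalized female/male ratio is R = (A_female + Z + W)/(A_male + 2Z), where A is autosomal abundance. Unequal A can produce the top ratio and a large excess. Large A masks W enrichment, and position never appears.

Consequently, reserve at least half the probes for highly and moderately abundant families regardless of R. For the remainder, take R ≥ 2, R < 0.75 or no male reads, abundant families first, retaining rare female-biased ones as potentially W-exclusive. Validate in several adults per sex before counting hybrids.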